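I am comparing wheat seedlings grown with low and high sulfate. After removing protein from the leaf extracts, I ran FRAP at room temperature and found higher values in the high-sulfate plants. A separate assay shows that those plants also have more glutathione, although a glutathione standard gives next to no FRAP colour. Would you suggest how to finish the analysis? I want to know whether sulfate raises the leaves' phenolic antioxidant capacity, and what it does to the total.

FRAP responses from phenols and thiols do not simply add. Even a nearly unresponsive thiol can approximately double a phenol's colour when present at twice its concentration, and the rise nears fivefold with some partners. Your two groups could therefore have identical phenolics and quite different readings. Your glutathione data cannot reliably correct this on paper, because the effect depends on the phenol and tends to exceed one or two recycled electrons per thiol.

I would proceed as follows.

1. Read a representative phenolic acid and glutathione apart and combined, at several ratios spanning both treatments. Keep their final concentrations matched, and take 100 × (mixture − sum)/sum as the percentage bias.
2. Repeat FRAP on the leaves with the thiols masked. This is the decisive measurement. Add about 2.5 moles of mercury(II) acetate per mole of thiol, and only then add the reagent. Set the dose for each extract individually. Mercury is highly toxic, so use suitable protection and dispose of it as hazardous waste.
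3. Because leaves contain other small thiols too, run a dose series for each treatment and settle on the plateau that shows no cloudiness. Readings climb below one equivalent as thiol escapes masking, and beyond 2.5 as turbidity develops.
4. Make sure that blanks read alike with and without mercury, and that your masked standard mixture lands within about 10% of the phenolic acid by itself.
5. Determine the total on unmasked extract with CUPRAC, which is close to additive. Pipette 1 mL apiece of 10 mM copper(II) chloride, 7.5 mM ethanolic neocuproine and 1 M ammonium acetate, follow with 2 mL of diluted extract, and record the absorbance at 450 nm after 30 minutes.

Support for these doses is limited to a few pure compounds, so also confirm that masking cancels a glutathione spike in your wheat extract. If the sulfate effect persists after masking, it supports a rise in phenolic capacity. Any part that vanishes reflects thiols and their assay interference, and should not be reported as synergy in the plant.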